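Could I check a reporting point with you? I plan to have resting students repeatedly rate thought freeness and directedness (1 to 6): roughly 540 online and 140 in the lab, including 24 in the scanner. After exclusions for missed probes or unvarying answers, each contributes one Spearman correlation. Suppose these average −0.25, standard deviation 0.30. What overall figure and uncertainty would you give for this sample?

I count 680 people, since the 24 scanner participants are included in the 140 tested in the lab, and I'll take those as the numbers left after exclusions. Each gives one coefficient, so the standard error is 0.30 divided by the square root of 680, or about 0.0115. The observed standard deviation already includes both real differences between people and the noise in each person's estimate, so I don't need to add anything for the repeated probes.

What gives me pause is the mix of settings. Scanner noise or distractions at home could change how people think or use the scales. How much could that move the overall figure? The scanner group is only 3.5% of the sample, so even if its mean differed from everyone else's by 0.2, it would shift the average by about 0.007. The whole lab group is about 21%, so a lab-versus-online difference of 0.1 would put the overall mean about 0.02 from the online mean. With everyone rating the same items at rest, I have no reason to expect a difference large enough to change the conclusion. Even a real one would leave the pooled mean a valid summary of this mostly online sample, though it would limit claims about any single setting.

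I would report a mean within-person Spearman correlation of −0.25 (SD 0.30, SE 0.012, 95% confidence interval −0.27 to −0.23, N = 680), alongside the numbers tested in each setting. That is a modest, precisely estimated tendency for more directed thought to be less free. The interval describes the average, while individuals vary much more: if the distribution is roughly normal, about a fifth will have positive coefficients.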